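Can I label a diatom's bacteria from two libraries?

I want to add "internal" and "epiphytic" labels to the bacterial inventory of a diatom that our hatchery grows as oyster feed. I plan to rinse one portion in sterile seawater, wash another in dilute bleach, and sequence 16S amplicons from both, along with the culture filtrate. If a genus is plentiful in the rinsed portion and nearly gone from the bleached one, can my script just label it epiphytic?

Best answer: No, because that rule can mislabel a real endosymbiont. The dinoflagellate Cladocopium carries a chlamydial symbiont both inside its cells and on their walls. It is plentiful in reads from rinsed cells, yet makes up a few percent at most after bleaching. Your diatom's bacteria might behave differently, but true epiphytes drop too, so the drop alone cannot tell you which kind you have.

Have the script compare rinsed cells with filtrate for evidence of association, then print the rinsed and bleached percentages side by side. Don't divide them to get a "fraction inside", since they are shares of different totals.

To locate a genus, run fluorescence in situ hybridization (FISH) on rinsed, unbleached diatoms, using a probe specific to it and an antisense control. Collect confocal stacks of a few dozen positive cells and count internal and wall-bound signals in orthogonal views. Clear internal signal makes it at least partly intracellular, while wall-only signal makes it epiphytic in those cells.

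For now, have your script write "closely associated, location unresolved".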